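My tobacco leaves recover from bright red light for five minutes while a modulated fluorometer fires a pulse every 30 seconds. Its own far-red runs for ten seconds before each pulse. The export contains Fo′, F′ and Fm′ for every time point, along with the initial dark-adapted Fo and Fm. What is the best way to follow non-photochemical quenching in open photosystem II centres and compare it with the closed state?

Comparing Fo′ directly with Fo is standard, but it assumes a steady measuring beam. A fluorometer's own far-red can nudge that beam upward, so Fo′ reads high and quenching looks weak.

Keep your settings, measure an inert fluorescent reference, and multiply far-red readings by its off/on ratio. Take away the photosystem I background, then track (Fo/Fo′ − 1) × Fm/Fo.

Your recovery series supplies a check. Provided centres reopen equally and almost completely, regress each leaf's Fm/F′ − 1 on Fm/Fm′ − 1. The slope estimates the open-to-closed ratio from readings moments apart.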